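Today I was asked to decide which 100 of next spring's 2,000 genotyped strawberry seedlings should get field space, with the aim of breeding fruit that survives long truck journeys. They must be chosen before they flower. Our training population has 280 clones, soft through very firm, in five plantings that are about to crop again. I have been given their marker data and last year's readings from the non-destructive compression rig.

My shortlist will depend on a genomic model, and that model can only learn the genetic signal present in its training phenotypes. The rig's decimals look reassuring, but compression can capture far less of that signal than trained people rating skin and flesh separately. It may be mixing the tissues with size and turgor. I could end up promoting seedlings with solid flesh and skin that scuffs in the punnet.

So I need to phenotype the coming crop before ranking anything. I will train the crew together on two nine-point scales, with a thumb rub placing skin between very fragile and very strong, and a gentle squeeze placing flesh between very soft and very firm. We will use three ripe primary or secondary berries per plot in every planting. Each berry goes through the rig first and is scored on its picking day, with the date and assessor written down.

Next I will model each trait on its own as genotype + date + assessor + error, with genotype fixed and the other two factors random. Likelihood ratio tests will tell me whether date, assessor and block belong, since date may already cover block. The adjusted means, weighted by replication, become my training data.

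I cannot assume hands will win here, because the support comes from a narrow range of conditions. I will calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number. I will also correlate predictions with withheld clone means over about 100 random 80:20 partitions. The rig replaces the scores only if it equals them in both heritability and prediction. Agreement between rig and crew would not settle it.

Otherwise, assuming many loci contribute, I will predict skin and flesh separately from genome-wide markers for all 2,000 seedlings and give the field space to those that rank well for both.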